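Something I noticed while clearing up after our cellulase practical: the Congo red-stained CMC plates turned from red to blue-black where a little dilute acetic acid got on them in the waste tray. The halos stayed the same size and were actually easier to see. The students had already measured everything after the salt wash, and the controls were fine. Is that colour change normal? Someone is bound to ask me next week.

Yes, that's normal. Congo red is also a pH indicator: it is red above about pH 5, passes through purple, and is blue by about pH 3. Dilute acetic acid is enough to protonate the dye and turn a stained plate blue-black.

The halos stay the same size because they mark where cellulase has cut the CMC into fragments too short to hold the dye during the salt wash. There is little dye left there to change colour, so they remain pale while the background darkens. Some protocols include an acid rinse for exactly this reason, and your students' measurements stand.

For next week, you could say: "The dye sticks to the long cellulose chains that the enzyme hasn't digested. Acid changes the colour of the dye, but leaves it in the same place."

It also makes a good demonstration. After the usual staining and salt wash, cover a spare plate with 5% acetic acid or white vinegar for a few minutes, then pour it off and compare it with an untreated plate on a light box. Photograph it while the contrast is fresh. A little sodium bicarbonate solution on one side should gradually bring the red back, showing that the change is reversible.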